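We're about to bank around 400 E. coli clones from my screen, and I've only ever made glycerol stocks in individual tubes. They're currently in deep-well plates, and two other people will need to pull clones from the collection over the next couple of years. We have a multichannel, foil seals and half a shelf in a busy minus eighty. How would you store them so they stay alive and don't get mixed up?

Keep them in 96-well format as glycerol stocks, which means five plates per set. Make a working set, an untouched master and, ideally, a backup in another freezer.

Grow fresh overnight cultures with antibiotic, leaving a different pattern of uninoculated wells on each plate to reveal contamination, swaps and rotation. Mix 75 µL of culture with 75 µL of sterile 40% glycerol in polypropylene plates, using fresh tips for every clone. Check that your foil is rated for minus eighty, roll it down firmly, add lids and freeze flat. Put cryogenic labels on the plate bodies beforehand, since they stick poorly to frost, and rack the plates towards the back.

To pull a clone, keep the working plate on dry ice, wipe the foil with ethanol, pierce that well, and scrape with a fresh sterile tip. Streak onto selective agar and patch the hole with foil. Avoid thawing or peeling the seal, since that is when neighbours get mixed.

Keep one shared spreadsheet of clone ID, plate, well, antibiotic, screen result and withdrawals, and have everyone verify retrieved clones by PCR or sequencing. Give your best hits individual cryovials too, as they'll be pulled most often.

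Before discarding the deep-well cultures, streak a few frozen wells from each plate to confirm that they grow and match the map.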